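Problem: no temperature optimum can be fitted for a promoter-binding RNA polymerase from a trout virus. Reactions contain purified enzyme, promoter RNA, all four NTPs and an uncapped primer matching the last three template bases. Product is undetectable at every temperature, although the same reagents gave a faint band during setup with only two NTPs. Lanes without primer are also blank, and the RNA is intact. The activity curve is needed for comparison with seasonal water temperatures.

Suspect the primer's overlap first. If the enzyme fixes its template end in place, a primer pairing past the base in the incoming nucleotide site (+1) can fail once that base's matching NTP is supplied. Competition is the likely, unproven cause, and it need not produce unprimed RNA. Stronger pairing is therefore the wrong remedy. End the primer opposite +1 or, lacking a structure, compare two matches with three. Test without the matching NTP, with it, and with all four. Repeat the temperature series only with a primer that extends in the complete mix.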